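Dear colleague,

For Brochothrix, a meat spoilage bacterium, about four reads in five from a survey of the gyrB gene actually come from a sister gene, parE. An analyst who filters those out gets neater data and loses most of that organism's count.

Biochemists can do something similar. After ordinary doses of the crosslinker DSP, most of a fragment of the protein FMRP sediments with cell debris, probably enmeshed in large assemblies. Clarifying the extract removes the very protein they want. In each case, the rubbish contains much of the answer, which brings me to your plan.

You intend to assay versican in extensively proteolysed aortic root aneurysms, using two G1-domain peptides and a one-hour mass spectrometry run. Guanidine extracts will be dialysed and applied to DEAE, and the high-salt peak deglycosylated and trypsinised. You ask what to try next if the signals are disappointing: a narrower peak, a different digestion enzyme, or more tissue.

All three options keep a selection step whose rejects nobody examines, and working harder on the retained material cannot bring those back. Your counterpart to the deleted reads and the pellet is the early eluate. Versikine, the G1 fragment released by cleavage, lacks the glycosaminoglycans that hold versican until high salt. You could blame the instrument, or call G1 scarce, while pouring it away.

In aneurysmal aorta, expect G1 peptides to be stronger in unfractionated extract than in the supposedly enriched peak. So try reserved extract first, at the same peptide load, and stay with trypsin. Save the flow-through and both peaks, roughly 250–600 and 650–900 mM NaCl, for immunoblotting. If versikine favours the early peak while large versican, biglycan and decorin favour the late one, your column is working, and your G1 assay simply belongs upstream of it.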